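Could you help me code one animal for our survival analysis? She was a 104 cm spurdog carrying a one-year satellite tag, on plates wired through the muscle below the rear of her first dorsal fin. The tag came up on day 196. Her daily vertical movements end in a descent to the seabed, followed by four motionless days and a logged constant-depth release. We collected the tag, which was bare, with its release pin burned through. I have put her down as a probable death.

At six or seven months, I would check for shedding. Wires in muscle alone can work free by then, which is why year-long attachments need the front wire through the cartilage at the first dorsal spine's base. However, a tag lost that way floats up with its plates and harness. Yours stayed on the bottom for days and rose only after firing its own release, so the attachment was still holding. Keep your classification of probable death, date it to the final descent, and exclude the motionless days from her movement record.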